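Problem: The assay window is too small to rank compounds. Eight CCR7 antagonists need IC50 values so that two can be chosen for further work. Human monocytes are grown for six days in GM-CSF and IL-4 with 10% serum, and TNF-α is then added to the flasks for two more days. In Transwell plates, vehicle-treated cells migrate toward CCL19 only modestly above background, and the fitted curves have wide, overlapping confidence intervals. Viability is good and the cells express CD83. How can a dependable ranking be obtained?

The usual response is to add replicates or strengthen maturation with PGE₂, but both leave an inhibitor in the flask. IL-4 remaining from differentiation opposes TNF-α-driven maturation. It can cost half or more of the surface CCR7 and up to nearly half of the migration, shrinking the window before any antagonist is added. Even 1 ng/mL lowers CCR7, so a partial medium change is unlikely to help enough. Correct the cell preparation before fitting more curves.

1. Collect all the immature cells, including those floating. Centrifuge and discard the spent medium.
2. **Wash two or three times in a large volume of cytokine-free RPMI.** This is the decisive step.
3. Culture for 48 hours in fresh RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Add neither IL-4 nor IL-13, which also suppresses CCR7.
4. At first, keep an immature sample and a sample matured with IL-4 from each donor. The effect varies between donors, and the evidence comes from one laboratory's serum-containing cultures.
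5. Confirm identity with CD1a and DC-SIGN. Stain CCR7 and CD25 alongside CD83, because IL-4 favors CD83-positive cells that lack both.
6. Run chemotaxis for five hours across 8 µm pores toward 500–1000 ng/mL CCL19 in RPMI with 1% human albumin. Subtract each condition's own migration toward medium alone, since IL-4 can raise that background.
7. Once the vehicle window is adequate, repeat the titrations at one fixed CCL19 concentration. Calculate percent inhibition as 100 × (1 − net migration with compound / net migration with vehicle), fit IC50 values within each donor, and check that the ranking holds across donors.

Consider a stronger stimulus only if properly washed cells still migrate poorly. How withdrawal compares with adding PGE₂ has not been established.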